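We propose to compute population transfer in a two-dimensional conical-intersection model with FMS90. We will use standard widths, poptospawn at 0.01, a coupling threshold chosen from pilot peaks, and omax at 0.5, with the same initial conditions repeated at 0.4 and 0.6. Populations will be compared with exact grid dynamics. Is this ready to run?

One might object that a stable result need not be accurate, but your exact comparison deals with that. I also considered your reliance on a cutoff that does two contrary jobs, since such cutoffs can reject good candidates when pushed either way. Here omax is the lower bound on parent-child overlap at spawning and the upper bound on overlap with existing functions after back-propagation. Near 0.9 the lower bound blocks useful children, and near 0.1 the upper bound does, making decay artificially slow.

That distortion needs a setting towards one of the extremes. Yours all lie within 0.4–0.6, the range recommended for this code and this kind of model. Go ahead as proposed, and report the populations at 0.5.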